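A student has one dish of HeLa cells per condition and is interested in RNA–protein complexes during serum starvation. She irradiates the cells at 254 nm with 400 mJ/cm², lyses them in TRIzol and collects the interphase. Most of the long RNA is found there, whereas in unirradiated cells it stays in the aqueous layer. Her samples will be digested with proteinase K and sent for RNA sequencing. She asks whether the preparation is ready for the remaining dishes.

Keep the UV treatment, because the molecule being measured is RNA. The reason follows from how material reaches the interphase.

Suppose a transcript carries n proteins, each linked independently with a small probability p. The expected fraction of those proteins captured is p. If one link is enough to move the transcript, its chance of capture is 1 − (1 − p)ⁿ. For a heavily coated transcript, this approaches one even while p remains small.

Protein yield thus follows the low linking efficiency, which is the likely reason that UV disappoints in proteomics on scarce cells. There, fixing with 0.1% formaldehyde for 10 minutes recovers much more protein.

This student, however, digests the protein away. Her yield follows the second expression, and her control shows that the RNA moves in response to irradiation. Formaldehyde would offer little gain and could add indirect associations.

She should complete three separations, treat the interphase with proteinase K, extract again and sequence the RNA from the aqueous layer. An unirradiated control and total RNA from each condition should accompany the samples.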